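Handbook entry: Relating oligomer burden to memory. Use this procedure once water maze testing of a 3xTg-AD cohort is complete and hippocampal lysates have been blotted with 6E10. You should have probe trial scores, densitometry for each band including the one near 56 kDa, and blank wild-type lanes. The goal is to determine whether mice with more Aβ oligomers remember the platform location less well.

1. Before correlating anything, blot matched lysate from tau-only transgenic mice. Limited evidence suggests they can give a 55 kDa 6E10 band, possibly tau, which wild-type controls cannot reveal.
2. Probe for human tau, because a blank control counts only if it contains at least as much as your samples.
3. If the band appears, exclude its experimental counterpart until identified, or a tau association could be credited to Aβ. Do not subtract it, since tau expression varies between lines.
4. Correlate memory with verified Aβ bands only.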